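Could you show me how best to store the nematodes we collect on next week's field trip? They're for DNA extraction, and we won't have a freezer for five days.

Use DESS, which preserves both DNA and morphology for months at room temperature. It is 20% DMSO and 0.25 M disodium EDTA, saturated with NaCl. Make it beforehand, bringing the EDTA to pH 8 with NaOH to dissolve it before adding the DMSO and salt.

Let the worms settle, remove most of the water, and add at least five volumes of DESS in screw-cap tubes. Keep them shaded, and rinse the worms well before extraction because EDTA inhibits PCR.

For large parasitic worms, or if morphology doesn't matter, 95 to 100% undenatured ethanol also works well. Use ten volumes, replace it after a day, and label in pencil. Avoid formalin. Worms still in soil can travel alive in loosely closed bags, kept cool and moist.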